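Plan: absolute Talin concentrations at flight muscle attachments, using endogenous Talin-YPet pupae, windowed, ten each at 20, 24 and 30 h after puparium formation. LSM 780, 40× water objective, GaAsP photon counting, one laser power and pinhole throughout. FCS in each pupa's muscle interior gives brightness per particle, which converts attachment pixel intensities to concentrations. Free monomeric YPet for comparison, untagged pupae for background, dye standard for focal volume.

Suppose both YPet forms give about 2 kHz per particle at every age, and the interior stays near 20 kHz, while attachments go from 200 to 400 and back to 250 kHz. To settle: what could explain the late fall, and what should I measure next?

The late fall is a real drop of nearly 40% in Talin per focal volume, either because Talin spreads over a growing attachment or because it leaves. Next, take calibrated z-stacks at each age to measure attachment size and total Talin.

At 2 kHz per particle, attachments hold about 100, 200 and 125 molecules per focal volume, against 10 in the interior. Brightness is constant and matches free YPet, so the calibration counts monomers and is not drifting with age.

Could the response become nonlinear at twenty times the calibration signal? With a dead time of tens of nanoseconds, 400 kHz loses roughly 1–3% of counts, which would only flatten the peak slightly. Excitation per molecule is unchanged, and self-absorption over micrometres is negligible, so the conversion holds.

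If total Talin stays constant while the attachment grows about 1.6-fold from 24 to 30 h, spreading explains the fall. If the total drops at constant size, Talin is being lost, and FRAP can then help separate slower recruitment from faster release.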